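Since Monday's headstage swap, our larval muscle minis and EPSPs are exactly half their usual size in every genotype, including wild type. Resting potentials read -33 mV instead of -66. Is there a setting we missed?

Almost certainly, yes. When the resting potential and both signals halve exactly, the voltage is being scaled incorrectly, and your larvae are probably fine. I'd check these in order:

1. The software scale factor may no longer match the amplifier output. Compare the channel's mV/mV setting with the output gain, and check that the telegraph, if you use one, is connected and enabled.
2. The amplifier may be configured for the old headstage, or may have reverted to defaults. Compare the two model numbers, check the settings against the manual, and restart the amplifier and software.
3. A cable may have been moved to a different output, or be sharing the signal with a terminator or another device. Connect the correct output straight to the digitizer.

The quickest test is to impale a muscle and compare the amplifier's own meter with the computer. If the meter reads -66 mV and the computer reads -33, the problem is in the output gain, cabling or software. If both read -33, apply a known voltage to the headstage as the manual describes, then repeat with the old one. An error that follows the new headstage calls for recalibration or replacement.

Once you've confirmed the factor of two, you can double the voltages recorded since Monday. Rerun mini detection afterwards, because a fixed threshold will have missed the smaller events.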